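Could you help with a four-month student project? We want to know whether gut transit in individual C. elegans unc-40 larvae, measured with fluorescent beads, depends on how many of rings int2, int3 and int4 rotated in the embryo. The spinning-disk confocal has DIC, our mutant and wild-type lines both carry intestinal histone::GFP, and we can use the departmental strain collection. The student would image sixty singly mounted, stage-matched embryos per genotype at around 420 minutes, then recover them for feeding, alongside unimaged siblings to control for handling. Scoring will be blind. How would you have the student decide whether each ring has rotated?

Each of these rings consists of two cells around the lumen, and rotation means that the cell bodies move around that axis. In wild type, the line joining the two nuclei is a convenient proxy because cell shapes, neighbours and nuclear positions are stereotyped. Histone::GFP would therefore seem sufficient.

That regularity cannot be assumed in unc-40. The netrin receptor helps direct cell polarity and protrusion, so mutant cells may move partway, change shape or take abnormal neighbours. A nucleus could be displaced without its cell having rotated, or remain behind while the cell extends around the lumen. Disordered packing could even cause nuclei to be assigned to the wrong ring. These are risks, but they fall directly on the predictor variable in the genotype of interest, and good agreement in wild type would not exclude them.

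Blinding prevents expectation bias without correcting a misleading proxy, and sixty embryos would merely repeat the error. DIC helps establish stage and body axes but is unlikely to resolve the boundaries between intestinal cells reliably. Other concerns are already covered, since single mounting preserves identity and unimaged siblings reveal handling effects on transit.

The missing information is the cell outline. An intestinal membrane reporter, preferably red and obtained from the departmental collection if available, would provide it in the same live stack. Crossing it into both lines should take roughly two to three weeks, which is affordable within four months and can overlap with practising the bead assay.

The student should therefore cross in the membrane reporter first and score from cell boundaries, using nuclei only to help identify cells. For each ring, reslice the stack perpendicular to the lumen and measure the angle of the interface between its two cells against the embryo's dorsoventral axis. Count the ring as rotated by 420 minutes when that angle passes a threshold fixed beforehand from wild-type rotating and nonrotating rings, and record abnormally paired rings separately.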